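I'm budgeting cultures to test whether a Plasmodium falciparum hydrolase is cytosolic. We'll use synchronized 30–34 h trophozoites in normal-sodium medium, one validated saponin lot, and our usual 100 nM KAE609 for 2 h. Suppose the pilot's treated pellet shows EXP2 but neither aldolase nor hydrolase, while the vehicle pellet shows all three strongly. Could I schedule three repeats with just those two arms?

You're applying a house dose to a new target, which can go wrong when the newcomer has a higher threshold and its failure to respond is believed. In Chlamydia, for example, starvation sufficient to switch on marker genes can miss a transcript change that harsher starvation reveals. The equivalent here is a cytosolic enzyme that partly stays at 100 nM, looking organellar until 1 µM clears it.

For that to happen, though, some target has to stay behind. In the outcome you describe, the hydrolase itself has gone, so the dose is demonstrably sufficient and there is no residual band to misassign. Its retention with vehicle shows that the loss depends on the drug, and EXP2 shows that you recovered the pellet.

So yes, book three independent cultures, each split between vehicle and 100 nM, with about ten million infected cells per arm. Reproducible, complete loss supports a cytosolic location.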